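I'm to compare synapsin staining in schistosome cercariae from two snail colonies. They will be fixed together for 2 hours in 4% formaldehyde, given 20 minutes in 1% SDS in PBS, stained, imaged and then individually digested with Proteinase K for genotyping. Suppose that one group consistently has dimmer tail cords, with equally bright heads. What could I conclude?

I'd be interpreting missing signal in a workflow containing a digestion. Digestion can destroy delicate targets while tougher ones persist, making damage look like biology. In cercariae, Proteinase K impairs synapsin staining, probably by cutting the epitope, and often wipes out neural tubulin labeling while flame cells stay bright. That is why synapsin gets long fixation and detergent alone.

For that to mislead me, though, the enzyme must reach the animals before I record the signal. Mine comes after imaging, so it can't affect the pictures.

I can read them in the ordinary way, as showing less synapsin labeling in that group's tail cords. I'll keep the fixation and SDS as written, image both groups at matched settings, and genotype as planned.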